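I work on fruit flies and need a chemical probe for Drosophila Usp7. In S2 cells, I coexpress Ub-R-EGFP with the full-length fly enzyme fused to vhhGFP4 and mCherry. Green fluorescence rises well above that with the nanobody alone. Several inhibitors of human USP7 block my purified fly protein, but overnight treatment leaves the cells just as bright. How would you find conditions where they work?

Most people would first raise the dose or treat for longer. Neither helps if the fluorescence no longer requires enzyme activity. A deubiquitinase anchored by vhhGFP4 can keep the reporter from being degraded simply by staying bound, and can do so better than the nanobody alone.

Start by mutating the catalytic cysteine in your fusion. If cells with similar mCherry remain nearly as green, even perfect inhibition would be hard to see, and background subtraction cannot recover a useful range.

In that case, reduce the nanobody's affinity with R35Q, which changes the arginine directly ahead of the conserved tryptophan in framework 2. Make E103Q separately as a reserve, since the double mutant recruits too poorly. Test each with live enzyme, dead enzyme and no enzyme. Keep whichever best separates live from dead while clearly outperforming untethered Usp7. Then repeat your titrations for 16–24 hours, normalizing to untreated cells.

The evidence for this fix comes from truncated enzymes in human 293T cells, so let your own live-versus-dead comparison decide whether it transfers to flies.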